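The method I read today is meant to profile RNA in vesicles released by infected cells. Virus particles collect in the same pellet, so their RNA passes for vesicle cargo. Moderate heat opens the more fragile virus, letting an enzyme digest its RNA. The general point is that things gathered together need some further difference to establish ownership.

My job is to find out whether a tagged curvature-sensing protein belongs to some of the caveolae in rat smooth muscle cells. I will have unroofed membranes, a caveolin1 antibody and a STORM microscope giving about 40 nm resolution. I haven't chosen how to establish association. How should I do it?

An image also gathers things together, pooling whatever falls within its blur. Caveolae are my vesicles, and clathrin coats could be my virus particles. They often adjoin caveolae in fibroblasts, where their proteins can look caveolar by two-color STED, even against randomization and membrane controls. At similar resolution, I suspect I would overcount too.

I have no equivalent of the heat step that I could trust to spare caveolae, so I'll identify the neighbor with a third color, staining clathrin in the same sample. A total near 20% could mean either a subset partner or a clathrin protein. I'll therefore score individual caveolae, near clathrin and far from it, varying an unvalidated boundary of 100–150 nm. To count as caveolar, my protein must persist in the far group and exceed chance and a dynamin2 reference.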